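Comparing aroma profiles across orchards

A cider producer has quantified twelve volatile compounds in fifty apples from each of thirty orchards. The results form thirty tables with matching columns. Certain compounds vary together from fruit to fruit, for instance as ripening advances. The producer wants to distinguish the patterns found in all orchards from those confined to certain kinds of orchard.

Judge sharing by the fit lost when loadings are forced to be equal. Comparing separate PCAs is unreliable because each absorbs different noise and rotation may mix common with specific components. Even maximal congruence rotation often leaves truly identical components below .95, so .89 says little against sharing. Common and cluster-specific simultaneous component analysis proceeds as follows.

1. Standardize each compound within each orchard.

2. Set the total number of components, Q, from prior knowledge if possible. Scree plots can be wrong about half the time, often suggesting too few, so also try the second choice.

3. Choose the number of orchard clusters by a scree test on models with no common components. With few orchards, make each its own cluster.

4. For orchard i in cluster k, write Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C has Q−s common columns, Bₖ has s specific columns, and the scores Fᵢ are uncorrelated with unit variance.

5. Start C from the pooled data and Bₖ from cluster residuals. Take the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ counts apples. Regress all stacked data on the common scores to update C, and each cluster's data on its specific scores to update Bₖ. Repeat to convergence.

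6. Move orchards to their best-fitting clusters and refit until none moves. Retain the best of 25 random partitions and one from the all-specific model.

7. For s = 0 to Q, calculate R(s) = 1 − residual sum of squares/total sum of squares. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], inspecting the endpoints by eye. If Q is below four, use the smallest interpretable s after which gains are slight.

8. Rotate C and each Bₖ separately, and report C as shared.

Check agreement between starts and examine adjacent models, since choosing everything from the data may give exactly the right model only about half the time. Similar specific components can appear common, and correlations between common and specific scores cannot be represented. Reliability is unknown with very few groups, very many variables or no sharing.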